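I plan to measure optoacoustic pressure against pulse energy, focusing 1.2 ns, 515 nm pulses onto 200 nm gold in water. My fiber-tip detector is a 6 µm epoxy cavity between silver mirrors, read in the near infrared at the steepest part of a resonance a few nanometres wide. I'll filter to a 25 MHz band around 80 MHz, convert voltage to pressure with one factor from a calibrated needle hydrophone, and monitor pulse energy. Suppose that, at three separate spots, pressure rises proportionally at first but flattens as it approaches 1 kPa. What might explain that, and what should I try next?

The telling detail is how small 1 kPa is for a resonance a few nanometres wide. A cavity detector does compress signals when pressure moves the resonance beyond its linear slope, so that is worth estimating. With an epoxy modulus of a few gigapascals, 1 kPa gives a strain of roughly 3 × 10⁻⁷, which shifts a near-infrared resonance by about half a picometre. That is thousands of times less than its width. Even if the unfiltered pulse were a hundred times stronger than your filtered value, the response would remain essentially linear. The cavity slope does not explain the flattening, and nonlinear propagation in water is also negligible at these pressures over short paths.

The likeliest explanation lies at the source. A focused nanosecond pulse deposits its heat in a tiny volume of gold, so modest energies can produce vapour at the surface, or melt, lift or ablate the film. Extra energy then need not give proportionally more sound. A bubble can also lengthen the pulse, moving its energy below your 67.5–92.5 MHz window, so the filtered amplitude can level off while the total output still grows. Similar behaviour at three spots suggests a reproducible threshold and argues against a local defect.

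Next, sweep the energy up and back down on one spot, saving the unfiltered waveforms, and inspect the gold under a microscope. A permanently reduced low-energy signal or a visible mark indicates damage. A reversible change in pulse shape, especially with more shot-to-shot variation, points to transient bubbles. The raw traces will also show whether the amplifier or digitiser is clipping.

Then repeat with a larger optical spot. If the limit is set by fluence on the gold, the bend will move to higher pulse energy, roughly in proportion to spot area. Use the proportional region below it for quantitative work.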